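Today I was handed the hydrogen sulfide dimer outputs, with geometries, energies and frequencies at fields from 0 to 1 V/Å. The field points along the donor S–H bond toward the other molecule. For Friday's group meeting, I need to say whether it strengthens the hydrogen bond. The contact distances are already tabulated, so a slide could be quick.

Those distances cannot answer the question, because binding can deepen without the contact shortening. I will optimize a dipole-aligned monomer at each field, at the dimer's level of theory, and report D(F) = 2E_monomer(F) − E_dimer(F). Matching the fields keeps the molecules' own stabilization from counting as binding. The donor S–H red shift, checked against the monomer's, will be qualitative support. Around 0.5 V/Å, a red shift can appear without stronger binding, so I will claim strengthening only where my D rises.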